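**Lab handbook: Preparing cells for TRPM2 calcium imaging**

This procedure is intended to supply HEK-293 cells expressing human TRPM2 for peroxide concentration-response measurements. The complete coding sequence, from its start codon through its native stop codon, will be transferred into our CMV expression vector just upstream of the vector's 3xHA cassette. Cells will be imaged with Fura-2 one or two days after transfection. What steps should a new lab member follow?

The calcium signal arises when peroxide treatment leads to TRPM2 opening, and incoming calcium shifts Fura-2 fluorescence. It therefore depends on the protein the cells actually make. When three HA copies are translated onto the human channel's C-terminus, the response is nearly abolished, although the protein reaches the surface at its expected size. Such a fusion needs shortening to one copy and checking against untagged TRPM2.

Here the insert retains its native stop codon. Translation ends before the cassette, the channel is untagged, and the vector is suitable without modification.

1. **Clone the insert as planned and sequence the plasmid.** This routine check confirms the orientation, coding sequence and junctions, including the stop codon.
2. **Transfect channel and empty-vector cells in parallel.** Peroxide can affect calcium independently of the introduced channel, so each session needs a background measurement. Use the same transfection marker in both groups.
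3. **Load with Fura-2 AM, wash and allow de-esterification.** Keep times and temperatures constant so that loading differences do not distort the comparison.
4. **Record a baseline in calcium-containing buffer.** Collect emission with alternating 340 and 380 nm excitation. A steady starting ratio makes the later rise interpretable.
5. **Apply one peroxide concentration per coverslip.** Effects accumulate with exposure, so use fresh cells and a fixed recording time. Include 10 mM H2O2 as a strong reference stimulus.
6. **Subtract background at each wavelength and calculate the 340/380 ratio.** Compare the change from baseline with that in empty-vector cells, and repeat across independent transfections to capture variation between preparations.
7. **Use an anti-TRPM2 antibody if a blot is needed.** Anti-HA will not detect this protein, since it carries no HA epitope.

Once the sequence is confirmed, prepare a working stock of this plasmid and proceed with the concentration series.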